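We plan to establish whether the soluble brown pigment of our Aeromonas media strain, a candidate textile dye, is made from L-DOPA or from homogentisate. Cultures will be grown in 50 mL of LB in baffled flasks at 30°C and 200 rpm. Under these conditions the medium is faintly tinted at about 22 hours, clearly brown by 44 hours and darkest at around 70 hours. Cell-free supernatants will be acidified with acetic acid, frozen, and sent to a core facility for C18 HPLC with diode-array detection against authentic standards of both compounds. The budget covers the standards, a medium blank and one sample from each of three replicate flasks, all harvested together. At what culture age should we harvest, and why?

Your standards will identify small, unoxidised molecules, while the colour in the flask reports what those molecules have already become. Tyrosine from the LB is converted to one precursor or the other, which oxidises to a quinone and then polymerises. The polymer will give a broad hump or stay on the column, and will match neither standard.

Homogentisate would be exported and could accumulate while the medium is near neutral. As the cells consume amino acids, LB turns alkaline, and in a baffled flask that should speed its oxidation considerably. By 70 hours, when darkening has run its course, there may be almost none left. At 44 hours some probably remains, but you would be betting that supply still keeps up with an increasingly fast loss.

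Going very early has the opposite risk, because production may not begin until growth slows. The tint at 22 hours suggests that the pathway is running, and most of the pigment has yet to form, so its precursor should be either waiting in the medium or actively being released.

L-DOPA could be harder to catch at any age, since tyrosinase can oxidise it about as fast as it appears. Waiting would not fix that, but it means a missing DOPA peak cannot exclude that route. A clear homogentisate peak would be good support for pyomelanin, though short of proof.

After harvest, I see less to worry about. Acid and freezing slow the oxidation of both compounds, and acid precipitation of some polymer costs you nothing you meant to measure. LB components could elute nearby, but the blank and diode-array spectra should expose them.

I would harvest all three flasks at about 24 hours, just after the colour appears. Confirm that all three are tinted before taking them, and acidify and freeze the supernatants immediately. I am fairly confident that this gives a better chance of an identifiable peak than 44 hours, and very confident that it beats 70, although the exact maximum cannot be read from colour alone.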